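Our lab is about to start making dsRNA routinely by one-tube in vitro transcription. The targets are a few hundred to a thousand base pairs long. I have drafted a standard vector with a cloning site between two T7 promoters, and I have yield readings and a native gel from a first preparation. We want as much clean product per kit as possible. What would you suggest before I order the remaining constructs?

Redraw the vector so that its promoters point away from each other, each transcribing its own copy of the target. Inward-facing promoters yield around three- to sevenfold less in vitro, probably through polymerase collisions. Keep the copies in the same orientation, separate the promoters by about 225 bp, and end each transcription unit with three tandem terminators. Cut only the backbone. After transcription, use DNase and RNase T1, then purify. With this trimming, terminators reduce apparent multimers relative to run-off. Support comes from one kit, so compare both designs with yours.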